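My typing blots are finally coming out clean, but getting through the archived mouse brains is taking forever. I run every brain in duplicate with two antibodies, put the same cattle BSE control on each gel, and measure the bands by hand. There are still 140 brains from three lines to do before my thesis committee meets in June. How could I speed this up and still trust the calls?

Drop the routine duplicates and run each brain once with each antibody, repeating only the doubtful ones. That nearly halves the work and keeps the two antibodies as a cross-check. First rescore about 20 finished brains using only the first replicate, to confirm that you would have made the same calls.

Digest in batches, freeze spare aliquots, and load paired gels from the same digest. With 15 wells, a marker, three controls and 11 samples, you need 13 gel pairs, or about five weeks at three pairs a week before repeats. Keep the cattle BSE control on every gel as your link to earlier runs. Add a scrapie control and, ideally, BSE passaged in the matching line, since host PrP affects mobility and antibody binding.

Replace hand measurement with a saved template in Image Lab or Fiji. Use unsaturated images to record unglycosylated band position relative to the controls, glycoform proportions and the antibody ratio, and check it against your manual results.

Set your repeat rules beforehand: weak or saturated signal, disagreeing antibodies, a doublet, or a mismatch with others given that inoculum. If a mismatch repeats from fresh tissue, keep it and report counts of each pattern, since even BSE can give 21 kDa in a minority of mice in some lines. Also redigest a random 10% and score them blind, restoring duplicates for any line where calls change.

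If time gets tight, do three brains from every inoculum and line combination first, so the committee sees the whole comparison. Mark those results as provisional, because three brains can miss a minority pattern.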